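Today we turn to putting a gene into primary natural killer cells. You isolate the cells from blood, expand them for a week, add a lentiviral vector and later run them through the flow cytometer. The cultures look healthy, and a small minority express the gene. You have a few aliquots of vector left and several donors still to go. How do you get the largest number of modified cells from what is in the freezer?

The fraction of NK cells you transduce depends strongly on the viscosity of the liquid around them. Culture medium sits near 0.8 centipoise, while transduction peaks near 3 and falls again beyond that. Reach the peak with methylcellulose and you can expect roughly five to eight times the reporter transduction, without detectable toxicity. Perhaps vector stays in contact with its receptor longer, although that is unproven. Pouring in extra vector brings diminishing returns, and commercial enhancers achieve less than thickening and contribute nothing alongside it.

So what do you do? First, pick the baboon endogenous virus envelope, BaEV. NK cells have plenty of its receptors but few for VSV-G, and viscosity seems unable to compensate for a missing receptor. Titre on NK cells, because HEK293T cells flatter VSV-G and undersell BaEV.

Second, make 3% methylcellulose, about 56 kDa, in basal medium. Grades differ, so time dilutions from 0.1 to 0.8% through a capillary viscometer at 37°C. Divide each time by that of water and multiply by 0.69 to get centipoise. Plot log viscosity against concentration and read off the concentration for 3 cP.

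Third, multiply that percentage by your final volume and divide by the stock's 3%. That is how much stock you add. Remember that the final volume includes the liquid carrying your cells and vector.

Fourth, mix 100,000 week-old cells with vector, stock, medium and 100 U/mL IL-2, making 200 µL per well of a 96-well plate. After 24 hours, wash with warm medium and keep culturing. A second day gains you nothing.

Finally, test it, because the evidence is small-scale and entirely in vitro. Split each donor between plain medium and several viscosities near 3 cP, then lower the vector dose so saturation cannot conceal a difference. Around day nine, once carried-over protein has faded, measure viability, percentage positive and live positive cell number, and confirm killing.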